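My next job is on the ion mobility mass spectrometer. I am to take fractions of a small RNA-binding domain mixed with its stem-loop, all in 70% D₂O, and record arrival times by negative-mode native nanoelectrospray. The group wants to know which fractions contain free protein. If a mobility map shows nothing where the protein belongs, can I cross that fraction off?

I can't, because the mobility cell only sorts ions that the source delivers. With wide emitters and unbuffered water, D₂O suppresses many proteins' negative ions while RNA stays visible. The size of that loss on our instrument isn't established.

If the group needs negative-mode arrival times, I'll use roughly 1 µm emitters, which help an isolated protein but may not rescue a mixture. I'll check them with H₂O and 70% D₂O aliquots matched in buffer, concentration, tip size and settings. To find the protein in the first place, I'll run the fractions in positive mode.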